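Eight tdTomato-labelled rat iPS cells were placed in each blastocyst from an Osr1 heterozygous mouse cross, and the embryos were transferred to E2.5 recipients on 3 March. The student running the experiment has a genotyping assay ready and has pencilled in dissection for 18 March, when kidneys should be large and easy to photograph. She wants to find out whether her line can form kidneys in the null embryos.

Rat cells populate mouse kidneys inefficiently, so rescue demands high overall contribution, approximately 30–40% in the tail. That much seems incompatible with life after E14.5. Hence 18 March, or E17.5, would leave mainly embryos that could never have been rescued. She should dissect on 14 March, because 2.5 + 11 gives E13.5. Since contribution varies, she must plot each null's kidney count against its tdTomato-positive tail fraction from flow cytometry. This also checks the still tentative threshold, below which absence proves nothing. Further maturation must then come from organ culture.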